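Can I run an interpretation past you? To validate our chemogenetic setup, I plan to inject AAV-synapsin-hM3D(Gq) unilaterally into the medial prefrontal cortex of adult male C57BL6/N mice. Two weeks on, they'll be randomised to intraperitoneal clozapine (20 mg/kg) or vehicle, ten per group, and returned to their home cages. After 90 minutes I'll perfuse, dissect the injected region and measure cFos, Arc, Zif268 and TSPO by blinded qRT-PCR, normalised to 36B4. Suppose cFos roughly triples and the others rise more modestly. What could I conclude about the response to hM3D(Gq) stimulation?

Your comparison changes two things at once, because only the treated mice get both receptor activation and clozapine's own pharmacology. Clozapine activates hM3D(Gq) at roughly 0.1 mg/kg or less. At 20 mg/kg, it strongly engages native serotonin, histamine, muscarinic, adrenergic and dopamine receptors and heavily sedates mice.

To mislead you, the drug would need to raise cFos severalfold by itself, and that is realistic here. Prefrontal Fos induction is a characteristic effect of clozapine in this dose range. Arc and Zif268 can also shift, and a modest TSPO change would be no easier to attribute. Normalising to 36B4 removes none of this.

You could conclude that clozapine changes these transcripts in virus-injected cortex, but not that hM3D(Gq) caused the change or that your setup works. A similar result could appear with no functional receptor. Check whether the dose was meant for clozapine-N-oxide, and use roughly 0.01 to 0.1 mg/kg clozapine instead. Give both drug and vehicle to control-virus mice too, confirm receptor expression, and look for a larger drug response in the hM3D(Gq) group. The uninjected hemisphere is a useful extra comparison, although callosal input can activate it.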